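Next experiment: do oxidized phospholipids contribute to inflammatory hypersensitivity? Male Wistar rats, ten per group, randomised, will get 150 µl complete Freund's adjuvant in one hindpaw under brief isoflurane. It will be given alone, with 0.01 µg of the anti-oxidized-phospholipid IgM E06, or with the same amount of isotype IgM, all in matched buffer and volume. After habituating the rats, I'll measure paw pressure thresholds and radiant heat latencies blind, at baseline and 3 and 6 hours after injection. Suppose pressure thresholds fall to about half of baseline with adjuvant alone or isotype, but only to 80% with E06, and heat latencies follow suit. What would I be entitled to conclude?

E06 binds the phosphocholine headgroup as displayed on oxidized phospholipids, while largely ignoring their unoxidized counterparts. It can therefore mask these lipids as inflammation generates them. The isotype IgM supplies the same amount and class of protein without that binding activity.

Could the antibody shift withdrawal thresholds by itself? Irritation would lower them, which is the wrong direction to explain the protection. Numbing would require an anaesthetic action from 10 ng of IgM, roughly 10 femtomoles, whereas local anaesthetics are given in roughly micromole amounts, and E06 has no evident means of blocking nerve conduction. Any general effect of IgM, buffer or volume should also appear in the isotype group, which matches adjuvant alone. Brief isoflurane is shared by all groups and will have worn off by three hours. A direct effect on sensation is therefore not a credible explanation.

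Provided the difference from isotype is clear against the variation among rats, I can conclude that **oxidized phospholipids recognised by E06 contribute to early mechanical and heat hypersensitivity in this model**. The pressure threshold falls by 20% instead of 50%, so E06 prevents about 60% of the drop. The remainder could reflect other mediators or incomplete neutralisation. Because the antibody was given with the adjuvant, the conclusion concerns the development of hypersensitivity over the first six hours in male rats.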